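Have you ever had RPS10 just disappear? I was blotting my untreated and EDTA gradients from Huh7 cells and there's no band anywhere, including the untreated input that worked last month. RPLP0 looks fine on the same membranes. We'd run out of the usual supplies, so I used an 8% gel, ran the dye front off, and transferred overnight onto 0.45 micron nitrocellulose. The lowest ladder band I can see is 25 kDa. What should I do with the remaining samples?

RPS10 almost certainly ran off the gel. It is about 19 kDa, below your lowest surviving marker, whereas RPLP0 is about 34 kDa. Overnight transfer through 0.45 micron membrane could add to the loss, but your samples are probably fine.

1. Keep the fractions frozen and test the input first, alongside last month's lysate if available.
2. Use a 15% or 4 to 20% gel, stopping before the dye runs off.
3. Transfer onto 0.2 micron membrane for an hour at 100 V, cold, with 20% methanol.
4. Check for the 10 and 15 kDa markers and small proteins by Ponceau. If they're present without RPS10, try fresh antibody. Otherwise, once the band returns, run your fractions. Include the top ones, since EDTA can strip RPS10 off the 40S.

Meanwhile, reprobing your existing membranes for RACK1 (about 35 kDa, so strip RPLP0 first) could save you the rerun, provided it follows 18S rRNA in your EDTA gradient.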